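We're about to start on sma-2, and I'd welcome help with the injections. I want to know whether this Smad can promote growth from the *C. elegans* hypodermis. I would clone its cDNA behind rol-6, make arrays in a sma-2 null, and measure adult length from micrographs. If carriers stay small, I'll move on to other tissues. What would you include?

I would include a second hypodermal driver before moving on. With the related Smad SMA-3, a rol-6 construct can fail to restore length by itself even though it improves rescue together with pharyngeal constructs. Whether SMA-2 behaves that way is unsettled, and the sma-3 results themselves vary across labs, so test your own plasmids directly.

Build an elt-3 version first, as a sensible starting point borrowed from sma-3. Put the identical sma-2 cassette behind rol-6 and its native promoter too. Inject all three separately at one concentration within 5–50 ng/μL, using the same marker. Raise several healthy lines of each at 20°C, and measure carriers and siblings 96 and 120 hours after egg laying to allow for delayed growth. Count a reproducible partial gain as rescue.

Should everything fail, troubleshoot the cassette or array. Should rol-6 work, stay with it, and should elt-3 work in its place, switch. If only the native version rescues, make myo-2 and marg-1 versions and ask whether adding rol-6p::sma-2 improves on that pair. Keep the hypodermis as a candidate until then.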